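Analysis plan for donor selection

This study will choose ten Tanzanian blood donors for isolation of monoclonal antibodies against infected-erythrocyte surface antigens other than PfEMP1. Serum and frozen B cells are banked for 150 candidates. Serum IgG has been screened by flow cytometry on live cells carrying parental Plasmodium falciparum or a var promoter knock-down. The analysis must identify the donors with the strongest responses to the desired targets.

Fluorescence on knock-down cells arises from IgG bound to other antigens and, apparently, to PfEMP1 that is still expressed. The latter may contribute around half, varying by donor. Ranking on this signal could therefore select people whose antibodies mainly recognize PfEMP1.

Reactive sera will be retested at 1:10 against a matched SBP1 knockout if obtainable. Otherwise, knock-down cells will receive 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C before inhibition, washing and staining. This exposure generally removes PfEMP1 and is reported to retain RIFINs, whereas 1 mg/mL would sacrifice them.

After subtraction of uninfected-cell and naive-control backgrounds, **donors will be ranked by this signal, T**. Parallel mock parental (P) and knock-down (K) readings will supply the other-antigen fraction, T/P, and estimated residual PfEMP1 binding, (K − T)/P.

As the supporting evidence is indirect, digestion will be accepted only if binding plateaus across 0, 5 and 10 µg/mL, both digested lines reach similar floors, and immunoblots show preserved RIFIN and STEVOR. Resistant PfEMP1 will require the knockout. Individual antibody targets will need separate identification.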